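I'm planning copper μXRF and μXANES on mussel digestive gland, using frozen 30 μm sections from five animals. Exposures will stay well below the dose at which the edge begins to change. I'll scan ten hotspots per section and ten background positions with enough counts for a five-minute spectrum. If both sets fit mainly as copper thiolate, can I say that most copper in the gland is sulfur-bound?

**Best answer**

Most people will ask about photoreduction, but your exposure limit takes care of that.

I'd look at how a position earns its place in the dataset. Your test and your confirmation both need plenty of signal, and results that share a dependency tend to be wrong together. DNA repair has a good example: two stained damage markers can vanish from some mutant cells while breaks remain, possibly because the signalling pathway serving both is impaired. It takes a physical assay of broken DNA to tell.

Your shared dependency is local copper concentration. Large areas too faint for a five-minute scan could collectively contain most of the metal. If they bind it differently, you would overstate the sulfur-bound share. I can't say that they do in mussels; the evidence for this sort of mismatch is limited and concerns zinc in spinach.

Still, your "background" may be moderately copper-rich, so its agreement with hotspots wouldn't establish anything about dilute copper. As planned, report thiolate at the measured positions, give their places on the map's intensity histogram, and call whole-gland speciation undetermined. For the larger claim, compare hotspots against bulk XANES of matched gland, kept frozen throughout and fitted with identical standards and calibration. Write "mostly sulfur-bound" only if thiolate dominates that spectrum too.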